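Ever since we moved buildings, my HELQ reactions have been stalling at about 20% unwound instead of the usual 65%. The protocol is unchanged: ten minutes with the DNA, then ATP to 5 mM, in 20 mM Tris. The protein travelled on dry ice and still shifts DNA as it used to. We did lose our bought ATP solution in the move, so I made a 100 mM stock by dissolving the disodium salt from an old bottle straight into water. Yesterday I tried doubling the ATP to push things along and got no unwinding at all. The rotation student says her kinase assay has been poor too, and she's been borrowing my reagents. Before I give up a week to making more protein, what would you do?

I'd check the pH of your ATP stock. Disodium ATP dissolved straight into water comes out around pH 3, and at 5 mM it can overwhelm 20 mM Tris. That would explain why doubling it killed the reaction, and why the kinase is suffering too. Spot the stock and a complete mock reaction onto pH paper.

Remake it, preferably from fresh powder, bringing it to pH 7.0 to 7.5 with NaOH before making up the volume. Expect to need roughly one and a half to two equivalents. Check the concentration at 259 nm (extinction coefficient 15,400 per molar per cm), freeze aliquots and give the student some.

If the reaction pH is fine, look at magnesium. ATP chelates it, and your bought solution may have included some, so try 1 to 2 mM above the ATP concentration. The old powder may also have partly hydrolysed to inhibitory ADP, which neutralising won't fix.

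One afternoon should settle it: compare your current stock, the same stock neutralised, the neutralised stock with extra magnesium, and some borrowed commercial ATP. I'd only suspect the protein if good ATP in fresh buffer also fails, and even then I'd thaw an untouched aliquot before making more.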